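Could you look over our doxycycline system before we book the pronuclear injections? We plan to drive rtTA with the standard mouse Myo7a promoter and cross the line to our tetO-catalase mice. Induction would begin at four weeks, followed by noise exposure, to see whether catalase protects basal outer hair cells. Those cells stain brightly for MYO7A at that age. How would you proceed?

Replace the promoter driving rtTA first. It mirrors only canonical Myo7a, so expect strong expression in inner hair cells, little in apical outer hair cells and virtually none in your targets, even at four weeks. Their staining probably reflects an isoform from another start site. Extra doxycycline cannot compensate for missing rtTA.

Try CAG-loxP-stop-loxP-rtTA with a hair cell Cre driver. Before any noise exposure, induce a few animals and measure catalase relative to MYO6 against uninduced controls, separating turns and hair cell types. Proceed once basal outer hair cells respond.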